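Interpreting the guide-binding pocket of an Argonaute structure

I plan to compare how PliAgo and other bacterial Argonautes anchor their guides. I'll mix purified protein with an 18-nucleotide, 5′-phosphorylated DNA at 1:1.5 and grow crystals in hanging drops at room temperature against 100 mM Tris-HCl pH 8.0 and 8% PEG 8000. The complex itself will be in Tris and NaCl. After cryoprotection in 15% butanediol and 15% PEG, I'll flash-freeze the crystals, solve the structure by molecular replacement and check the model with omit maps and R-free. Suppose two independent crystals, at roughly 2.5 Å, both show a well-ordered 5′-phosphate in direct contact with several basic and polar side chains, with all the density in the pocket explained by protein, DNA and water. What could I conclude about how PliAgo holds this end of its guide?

Let's begin with what the map responds to, which is ordered electrons. A phosphate is electron-rich and attached to a traceable DNA chain, so at 2.5 Å we can place it and its neighbouring side chains confidently. If it were not anchored, we would expect weak or smeared density, rather than the same omit-map feature in two crystals.

The interesting comparison is with the many bacterial Argonautes that use a divalent metal here, typically bridging the first and third guide phosphates and the protein's C-terminal carboxylate. We added no magnesium, so could we have emptied a real site? We would then expect clustered, uncompensated oxygen ligands around a vacancy, probably with a poorly ordered or displaced guide end. Instead, we have a well-ordered phosphate with basic side chains supplying the positive charge directly. For this to mislead us, the pocket would have to adopt a convincing alternative arrangement just because the metal was missing. That is possible but unlikely, particularly since a lysine can do the metal's job in eukaryotic Argonautes.

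Could one of our waters be a metal? Magnesium, sodium and water scatter similarly, so peak height will not decide it. Geometry helps: magnesium favours six oxygen ligands at about 2.1 Å and sodium sits at about 2.4 Å, whereas water makes fewer contacts at about 2.8 Å. Individual distances are imprecise at this resolution, but a whole coordination shell connecting phosphate and protein would be hard to overlook.

We can conclude that PliAgo anchors its guide's 5′-phosphate directly through basic and polar residues, without needing a bridging divalent metal in this complex. Superposing its MID domain on metal-dependent Argonautes will show what replaces the usual site. Binding measurements in magnesium versus EDTA and pocket mutations would quantify the contributions, but the structural reading stands. It says nothing against a metal requirement at the separate cleavage site.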